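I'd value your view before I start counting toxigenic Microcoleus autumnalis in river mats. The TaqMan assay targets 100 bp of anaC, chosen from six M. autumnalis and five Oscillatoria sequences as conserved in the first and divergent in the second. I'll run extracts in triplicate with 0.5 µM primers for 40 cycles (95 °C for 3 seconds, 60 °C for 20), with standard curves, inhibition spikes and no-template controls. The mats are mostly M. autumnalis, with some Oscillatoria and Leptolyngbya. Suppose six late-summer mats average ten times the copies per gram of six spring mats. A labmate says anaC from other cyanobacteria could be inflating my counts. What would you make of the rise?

I start by asking what differs between spring and late-summer mats besides toxigenic Microcoleus. The neighbours could change, so your labmate's concern is reasonable: an off-target contribution would not cancel if its source bloomed in summer. But how big would it need to be? If the true target stayed constant, other organisms would have to supply about 90% of the summer signal.

That seems unlikely to me. The obvious alternative source is Oscillatoria, and you chose the region for its divergence from that genus. A TaqMan signal needs both primers and the probe to bind, and mismatched templates generally amplify late or not at all. Leptolyngbya is not an established major source of anaC, and both are minority members of these mats. Five sequences cannot cover every local variant, and toxigenic cells may be only a fraction of your Microcoleus, so I can't exclude some contribution. Still, explaining the rise would take an abundant, closely matching, strongly seasonal template. Sequencing a longer anaC fragment spanning the assay site from a few summer extracts would be a cheap check.

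Then I wonder about the grams. Seasonal differences in water, silt and extraction yield would not cancel against a clean standard curve, and your spikes test inhibition without testing recovery. My rough expectation is that these could shift the ratio by twofold or so with consistent handling, well short of tenfold. Recording dry or organic mass would narrow that further.

I would go ahead and read the rise as a real, roughly tenfold increase in M. autumnalis anaC copies per gram, most likely meaning more toxigenic cells. Copies are not exactly cells, and you would need a total Microcoleus measure to say that the toxigenic fraction rose, or a toxin assay to say how much anatoxin is present.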